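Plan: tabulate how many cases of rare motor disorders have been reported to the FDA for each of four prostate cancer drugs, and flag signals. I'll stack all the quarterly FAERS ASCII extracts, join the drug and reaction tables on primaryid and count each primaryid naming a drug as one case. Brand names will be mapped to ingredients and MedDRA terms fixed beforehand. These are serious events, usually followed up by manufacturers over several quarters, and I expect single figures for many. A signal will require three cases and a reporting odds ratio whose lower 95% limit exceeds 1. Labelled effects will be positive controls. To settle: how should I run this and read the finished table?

I'll follow one patient into the table. Their report receives a caseid, but its primaryid combines that caseid with a version number. Each follow-up gets a new primaryid, while earlier versions remain in earlier extracts. Stacking quarters therefore turns one patient followed up twice into three cases, enough to meet my threshold alone.

Would this cancel in the odds ratio? Only if duplication were uniform, and these serious events probably attract extra follow-up. Even uniform duplication would narrow the interval falsely. With single-figure counts, I'd expect spurious signals, while my positive controls would still pass.

The patient can multiply again through repeated drug rows, or through separate manufacturers' reports with different caseids. Just one such duplicate matters near three cases.

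So I need to change the counting. I'll keep only the latest version of each caseid across the whole database, remove FDA-listed deleted cases, and then join on the retained primaryids. I'll count each case once per drug and event, rebuild all four odds-ratio cells, and check the rare cases by hand for matching age, country, dates and drugs. I'll read surviving signals as disproportionate reporting that merits clinical review, without inferring incidence, causation or which drug is safest.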